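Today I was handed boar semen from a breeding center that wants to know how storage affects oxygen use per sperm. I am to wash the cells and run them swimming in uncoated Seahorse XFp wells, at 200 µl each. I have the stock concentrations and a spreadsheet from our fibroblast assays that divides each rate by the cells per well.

That spreadsheet would put me about 100-fold low, because only swimmers inside the 2 µl measuring chamber register. I will count each mixed well afterward and calculate rate / (sperm per µl × 2 µl), assuming even dispersion.

Getting enough signal will take a dense suspension. About eight million per well works for mouse sperm without attachment, since mixing restores oxygen between readings. I cannot assume that number suits boar, so I will titrate, choosing a load that gives clear, steady rates and complete oxygen recovery every cycle.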